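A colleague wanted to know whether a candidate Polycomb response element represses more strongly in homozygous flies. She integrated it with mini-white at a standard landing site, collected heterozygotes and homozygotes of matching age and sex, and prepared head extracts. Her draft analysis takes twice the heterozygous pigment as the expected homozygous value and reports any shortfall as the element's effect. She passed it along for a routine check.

Pigment from mini-white need not scale with copy number. With no element attached, homozygotes can exceed twice the heterozygous level severalfold, depending on the site. Her calculation would then understate pairing-sensitive silencing by that same factor, or miss it altogether. Evidence for how often this happens is slim, which is another reason to measure her own baseline.

The main revision is to add an otherwise identical empty reporter at her landing site. She should extract all four genotypes together, keeping her matching and taking 30 to 50 heads per sample. Her score becomes the candidate's heterozygote/homozygote ratio divided by the empty reporter's, with uncertainty drawn from all four measurements. Values near 1 show little or no pairing-sensitive silencing, and values clearly higher support it.

The draft should also list the four pigment levels and empty/candidate for each zygosity, showing where repression occurs. Attributing it to Polycomb requires testing both lines, including transgene homozygotes, in a mutant background, where only the candidate should darken. Broader claims need several sites, each separately controlled.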